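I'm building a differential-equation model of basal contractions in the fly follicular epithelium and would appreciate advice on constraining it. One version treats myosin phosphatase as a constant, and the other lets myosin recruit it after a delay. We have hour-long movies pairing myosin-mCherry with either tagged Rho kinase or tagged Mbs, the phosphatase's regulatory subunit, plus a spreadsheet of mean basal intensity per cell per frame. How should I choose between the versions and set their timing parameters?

Go back to the movies before fitting, because that spreadsheet will favor constant phosphatase for the wrong reason. Rho kinase pulses show up in cell averages. Mbs, however, concentrates at the myosin patch at the expense of the remaining basal surface, so its average hardly moves even though the amount near myosin oscillates.

Shrinking the outlines slightly will not rescue it. If a patch occupying fraction p of the cell draws evenly on the rest, an enclosing mask of fraction f retains p(1 − f) / [f(1 − p)] of the amplitude. For p = 0.2 and f = 0.8, that is about 6%.

1. Register cells by centroid and average the myosin images over time.
2. Using only that average, fit a small box inside the half-maximum contour of the strongest medial patch, avoiding junctions.
3. Lock the box to the cell, as chasing each frame's brightest pixels can create false coupling. Only traveling pulses call for a moving region.
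4. Test a range of sizes on a few cells, since there is no established optimum. Standardize on the smallest that yields a steady lag. Check that Mbs amplitude falls with size and that the surroundings dim during pulses.
5. Export box and whole-cell means for both colors, bleach-correct them, and normalize each to its own mean.
6. Obtain the period from the first nonzero-lag peak of the box autocorrelation. Obtain the lag from the maximum of corr[myosin(t), regulator(t + τ)], where positive τ puts the regulator later. Convert to phase as 360° × lag / period.
7. Repeat for whole cells to distinguish redistribution from net recruitment.
8. Check movement and focus effects with an inert fluorophore, and compare tagged Mbs with antibody staining across the cycle.

Expect a period of six to seven minutes, with kinase about a minute early and Mbs about a minute late. If your traces agree, the model needs a delayed local phosphatase variable with a nearly conserved basal total. Timing alone will not prove that myosin does the recruiting.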